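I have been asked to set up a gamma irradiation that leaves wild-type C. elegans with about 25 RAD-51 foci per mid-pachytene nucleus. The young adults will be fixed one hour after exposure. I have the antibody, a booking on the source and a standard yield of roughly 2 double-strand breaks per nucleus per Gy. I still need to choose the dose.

Dividing by that yield suggests about 12 Gy, but I would get only half my target. Nuclei gain around 0.7 foci per Gy, a third of what break yields predict, for reasons still unresolved. I should work from focus counts, expecting roughly 12 at 10 Gy and 25 at 30 Gy. Within that range, dose ≈ (target − 5) / 0.7, so I need about 30 Gy. Going to 60 Gy would also shift foci along chromosomes. Results elsewhere are mixed, so I will check 0, 10, 20, 30 and 45 Gy and interpolate.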